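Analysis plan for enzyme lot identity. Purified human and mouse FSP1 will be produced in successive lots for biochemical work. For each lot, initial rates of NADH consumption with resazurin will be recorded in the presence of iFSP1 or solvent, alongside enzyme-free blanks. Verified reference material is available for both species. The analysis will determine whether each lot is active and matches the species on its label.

Acceptance limits will come from repeated iFSP1 titrations of both references under release conditions. Mouse lots will not be required to resist a high dose, because the compound, although human-specific in cells, substantially inhibits both purified enzymes at 30 μM. Species will be assigned at √(IC50 human × IC50 mouse). Provisional values of 0.33 and 13 μM place this near 2 μM, leaving approximately 15% and 85% activity, respectively. Because these values are thinly supported, our fitted estimates will replace them. The two acceptance ranges must not overlap.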